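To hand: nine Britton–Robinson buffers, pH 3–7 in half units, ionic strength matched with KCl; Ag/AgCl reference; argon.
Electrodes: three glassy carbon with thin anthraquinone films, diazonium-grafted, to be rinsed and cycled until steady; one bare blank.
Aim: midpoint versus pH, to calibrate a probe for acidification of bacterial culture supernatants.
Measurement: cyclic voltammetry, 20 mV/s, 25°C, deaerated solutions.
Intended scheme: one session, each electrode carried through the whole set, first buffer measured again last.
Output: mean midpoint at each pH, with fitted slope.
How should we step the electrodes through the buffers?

Diazonium grafting leaves some anthraquinone covalently attached and some merely adsorbed. The loose fraction could wash away during the series, but rinsing and cycling until steady should remove most of it beforehand. Further slow loss would mainly reduce peak area, since the midpoint depends on the ratio of oxidized to reduced forms rather than their total amount.

What can the bound quinone become? Between pH 3 and 7 it should mostly undergo reversible reduction with two electrons and two protons, giving roughly 59 mV per pH unit. Argon limits reoxidation by oxygen and the resulting peroxide, and the range avoids strongly alkaline conditions. A thin film scanned at 20 mV/s in buffer should produce little local pH change, while the bare electrode reveals background features.

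The film then travels to the next solution, carrying a little liquid and possibly some memory of its previous state. Ordinary rinsing with the next buffer and waiting for a steady trace should deal with both. Matched ionic strength also limits changes in junction potential.

Could anything still enter the slope unnoticed? If all three electrodes run in the same direction, any gradual shift in the films or the reference tracks pH and becomes part of the calibration. Their agreement would not expose it. Repeating the first buffer would reveal a net shift, but varying the order also largely cancels steady drift, at no extra cost in measurements. Although the probe will follow falling pH, its calibration should hold whichever way a value is approached.

Take one electrode from 7 down to 3, the second from 3 up to 7, and the third through a mixed order such as 5, 7, 3, 4, 6, 3.5, 6.5, 5.5 and 4.5, in which pH is uncorrelated with position. The blank can follow any of these. Finish each electrode in its own starting buffer as planned, treating that reading as the measure of drift, and fit the slope to the nine means from the main passes.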